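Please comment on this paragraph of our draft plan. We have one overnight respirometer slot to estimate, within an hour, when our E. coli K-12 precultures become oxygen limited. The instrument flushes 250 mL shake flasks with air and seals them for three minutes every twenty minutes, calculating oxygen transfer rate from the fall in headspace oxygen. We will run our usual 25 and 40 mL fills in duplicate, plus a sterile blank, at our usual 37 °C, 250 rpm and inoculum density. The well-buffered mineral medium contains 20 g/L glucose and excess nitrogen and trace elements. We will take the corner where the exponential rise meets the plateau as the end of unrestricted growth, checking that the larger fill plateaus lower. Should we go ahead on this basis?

What gets recorded is the time at which a curve stops rising. That curve comes from oxygen disappearing from a sealed headspace, so I need the corner to reflect the flask's transfer limit, and I need the measurement to leave that limit essentially where it normally is.

Could sealing create the limitation? From general knowledge of shake flasks, I expect a ceiling of roughly 20 to 35 mmol per litre per hour. At 30, a 25 mL culture uses about 0.04 mmol in three minutes, out of nearly 2 mmol in the headspace. A 2% dip would shift the corner by minutes at most. Flushing might ventilate better than their everyday closure, but with an ordinary breathable plug the main resistance is at the liquid surface. Even a 20% difference in capacity is only about a third of a doubling.

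Could respiration level off for another reason? With a growth rate near 0.6 per hour, the culture will have consumed about 50 mmol of oxygen per litre on reaching that ceiling. That corresponds to roughly 4 or 5 g/L of glucose, far short of the 20 supplied. Nitrogen and trace elements are in excess, and the buffer should handle the acid produced that early. Their comparison of fills also tests this directly, since a transfer limit gives a lower plateau per litre in the larger fill, whereas a limit set by the medium should stop both at a similar rate.

Then there is whether they will catch the corner precisely enough. An ordinary inoculum needs perhaps six to eight doublings, which fits an overnight run. Readings every twenty minutes should locate the bend within an hour even if it is slightly rounded, while the duplicates show repeatability and the blank shows drift. Growth continues more slowly afterwards, so calling this the end of unrestricted growth is accurate.

I am confident that the paragraph describes a sound measurement at the precision they need. They should go ahead on this basis, with nothing added.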